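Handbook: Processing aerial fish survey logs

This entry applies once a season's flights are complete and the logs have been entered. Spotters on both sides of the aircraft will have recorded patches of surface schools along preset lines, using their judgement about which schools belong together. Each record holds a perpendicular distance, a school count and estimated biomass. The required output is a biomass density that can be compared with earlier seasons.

1. **Plot total schools and total biomass per equal-width distance band, pooled and yearly.** These totals decide the analysis because they survive any regrouping of schools.

2. **Plot sighting count and mean schools per sighting alongside.** Spotters may divide nearby patches and merge distant ones, which imitates missing small, distant patches. A detection function then inflates biomass, even with a size covariate.

3. **Bootstrap transects.** Noise or a few giant patches can disguise falling totals.

4. **Use a strip transect wherever totals are flat.** No distance correction is needed there. Calculate D = ΣB/(2wL) from biomass inside the strip, half-width w and searched length L. Use school positions where available, since including whole boundary patches raises absolute density.

5. **If totals decline, narrow the strip or fit detection to individual schools, with school biomass as a covariate.** Those losses are real.

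6. **Bootstrap intervals and try narrower widths.** Stable densities support your cutoff.

7. **Standardize for spotters and weather, and report a relative index.** Both affect comparisons between seasons, and uniform detection can still be incomplete.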